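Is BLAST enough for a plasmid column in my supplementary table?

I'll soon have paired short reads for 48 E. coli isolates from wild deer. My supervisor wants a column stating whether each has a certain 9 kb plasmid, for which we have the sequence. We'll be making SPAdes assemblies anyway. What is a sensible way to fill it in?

Most people would BLAST the contigs, then try the graph. Keep those hits, but SPAdes can omit an entire E. coli plasmid from both despite adequate reads, so blanks are unresolved.

For those isolates, remove adapters, trim at Phred 20 and run plasmidSPAdes with defaults, which retrieves about half of omitted plasmids. Align its bins to your reference with QUAST, requiring a harmonic mean of at least 0.95 for aligned/reference length and aligned/bin length. Map reads for whatever remains, and write "not detected in the reads" only when plasmid-specific regions are empty despite good chromosomal depth.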